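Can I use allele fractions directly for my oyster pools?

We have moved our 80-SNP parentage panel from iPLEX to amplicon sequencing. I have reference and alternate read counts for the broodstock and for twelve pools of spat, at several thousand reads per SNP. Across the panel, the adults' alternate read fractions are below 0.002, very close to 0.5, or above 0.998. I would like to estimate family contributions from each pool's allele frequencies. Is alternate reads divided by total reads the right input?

Yes, that fraction is the right input here.

You may remember extra processing from iPLEX work. There, an allele that is absent can still be assigned some peak area, probably because of baseline noise. Subtracting the reported uncertainty from each area can tighten the homozygotes, and pools are then interpolated between the three genotype means because the outer two may lie far from 0 and 1.

Your adults show that this displacement is absent. Their homozygous readings are within 0.002 of the ideal values, and their heterozygous readings are centred, so calibration would return almost exactly the numbers you gave it. Read counts also have no area uncertainty, and inventing a quantity to subtract would only bias rare alleles downward.

Apply your normal read quality and depth filters, then calculate alt / (ref + alt). Each family's expected frequency is the number of alternate alleles in its two parents divided by four. Regress the pool frequencies on those expectations using nonnegative least squares, and scale the coefficients to total one. The results are shares of DNA, so they approximate head counts only if the spat contributed similar amounts.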